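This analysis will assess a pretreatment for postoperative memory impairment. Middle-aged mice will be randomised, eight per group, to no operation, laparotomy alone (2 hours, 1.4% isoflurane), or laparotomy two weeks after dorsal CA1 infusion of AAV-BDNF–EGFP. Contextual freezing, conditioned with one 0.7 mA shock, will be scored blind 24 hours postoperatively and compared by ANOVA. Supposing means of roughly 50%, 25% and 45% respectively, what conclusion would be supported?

The two operated groups share the laparotomy and isoflurane, but the pretreated mice also receive an earlier anaesthetic, a needle track, viral particles and EGFP. These do not cancel, and infusion could itself alter endogenous BDNF. To explain the result, however, that response would have to persist for two weeks and restore 20 of the 25 percentage points lost. Injury-induced BDNF changes are generally brief, and AAV usually causes little inflammation at ordinary doses, whereas transgene expression is substantial by then. A vector-only rescue is therefore unlikely.

Freezing can also reflect postoperative immobility. That would tend to raise scores in both operated groups, so it explains neither the deficit nor, readily, the recovery. Pretreatment could instead strengthen fear memory generally, which would alter the mechanism without removing the benefit.

Provided the ANOVA and the direct comparison between operated groups support the differences, the conclusion is that laparotomy under isoflurane impairs contextual fear memory at 24 hours and that AAV-BDNF–EGFP pretreatment largely offsets this, recovering about 80% of the deficit. BDNF expression is the likeliest cause. An AAV-EGFP group would formally establish that attribution, and these data alone would not show that surgery acts by lowering BDNF.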